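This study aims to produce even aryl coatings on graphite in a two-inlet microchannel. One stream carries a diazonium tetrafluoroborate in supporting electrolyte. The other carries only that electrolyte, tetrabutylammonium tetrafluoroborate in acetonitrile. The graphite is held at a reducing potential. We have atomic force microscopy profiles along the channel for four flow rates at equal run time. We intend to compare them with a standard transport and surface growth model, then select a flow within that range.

We will fit the standard model, check its residuals, and choose the flow giving the most even profile. Downstream thinning will be read initially as ordinary diazonium depletion.

A scavenging term would be needed if iodide generated the radicals, because the resulting iodine can accumulate at slow flow and consume them, making thickness peak at an intermediate rate. Here the electrode supplies the electrons, neither stream contains iodide, and the nitrogen released does not trap radicals. The analysis therefore proceeds without that term or extra runs to locate an iodine-driven maximum.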